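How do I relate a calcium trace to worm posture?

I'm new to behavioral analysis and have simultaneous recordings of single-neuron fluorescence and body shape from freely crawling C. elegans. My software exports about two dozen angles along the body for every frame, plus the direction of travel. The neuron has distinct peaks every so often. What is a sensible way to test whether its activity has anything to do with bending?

Most people would first add up the absolute angles and correlate that with fluorescence. Unfortunately, you can get nothing from this even when the relationship is real. Worms bend both to undulate and to turn, and more of one usually comes with less of the other, so the changes offset in your sum. Correlating the entire recording then dilutes whatever happens briefly at peaks. Signed averages and phase tests aren't a safe fallback, since bends can deepen without preferring any side or phase.

What helps most is pulling the two motions apart. Run PCA on pooled wild-type angle vectors, making sure they include turning as well as ordinary travel. Call the first two unit-length components e1 and e2. These are your eigenworms, and you should reuse them for every condition. For each frame's signed angles, calculate:

```
u = dot(theta, e1)*e1 + dot(theta, e2)*e2
U = sum(abs(u))          # undulation
T = sum(abs(theta - u))  # turning
total = sum(abs(theta))  # generally not U + T
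```

Now find the calcium peaks during forward movement, cut out the surrounding stretches of U, T and total, and average each. I'd start with comparison windows of a second or two and match them to your peak widths. Handle backing and pausing separately, as both can come with big calcium signals.

Do check the PCA. You want four components to hold about 85% of the variance or better, a heat map of u to show travelling stripes that repeat faster as the worm speeds up, and T to climb when the path curves. Look at the biggest T frames, because tracker mistakes land there. Don't assume any of this holds for swimmers or very abnormal crawlers.

Believe an effect once it holds across worms and beats both time-shifted calcium and a calcium-insensitive fluorophore. The neural evidence is narrow, covering one neuron in food-deprived worms on agarose, and yours may show nothing in either mode. If U and T do go opposite ways, that's one linked shift, and it won't tell you whether the cell commands the movement or feels it.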